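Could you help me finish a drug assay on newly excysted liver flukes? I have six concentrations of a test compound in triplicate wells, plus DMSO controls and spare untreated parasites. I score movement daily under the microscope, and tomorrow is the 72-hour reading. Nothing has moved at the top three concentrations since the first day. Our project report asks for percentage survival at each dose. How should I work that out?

Keep tomorrow's plate, because survival needs a second measurement on those same animals. Juveniles can lie completely still for days with intact membranes and working enzymes, even at roughly a thousand times the concentration that halves their movement. Your top three doses could contain mostly live flukes or mostly dead ones.

Start a killing control today with your spare parasites. Triclabendazole at 40 µM for 72 hours is suitable if the strain is susceptible. It will finish after your main plate, so stain it identically, treat tomorrow's counts as provisional until then, and run it alongside in future.

Take the last movement reading against DMSO wells of the same age, since controls can become more active during culture. Straight afterwards, wash the flukes three times in phosphate-buffered saline at 37°C. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, leave for 20 minutes at 37°C in the dark, and image both channels.

Count green flukes without red as viable and red flukes without green as dead, and list uncertain ones separately. Trust the counts only if the DMSO controls are green and the killing control is red. Viability is then 100 × viable flukes / flukes examined. Give counts and replicates for every dose, separately from the movement results.

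In the report, call any IC50 from movement a motility IC50, and describe still, green flukes as "immobilised but viable at 72 hours". Use "flukicidal" only where staining confirms death. If you cannot stain, give the number moving and write "not determined" in the survival box. The evidence on how often still flukes are alive is thin, so there is no correction factor to borrow.

Green staining does not show that a fluke can recover or infect. To test recovery, wash the drug out of a parallel set and continue culturing it.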